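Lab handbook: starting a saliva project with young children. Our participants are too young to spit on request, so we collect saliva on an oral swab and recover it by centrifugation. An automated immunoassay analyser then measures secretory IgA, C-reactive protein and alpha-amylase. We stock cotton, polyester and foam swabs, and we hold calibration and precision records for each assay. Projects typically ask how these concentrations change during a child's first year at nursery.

Select a swab for each protein before recruiting. Giving everyone the same swab does not ensure good recovery, because materials retain proteins selectively. In salmon mucus, for example, wipes tend to preserve specific IgM but lose complement C5, gauze does the reverse, and cotton loses both. Those preferences rest on few products and do not predict saliva.

1. Obtain passive drool from about twenty consenting adults, covering low and high concentrations. This provides fluid that has never touched a swab.
2. Mix each sample and split it into equal aliquots, one per material and one control. Use a volume a child would supply. Splitting prevents donor differences from masquerading as material effects.
3. Load the aliquots into identical spin tubes with comparable amounts of absorbent, leaving it out of the control. This control matters most, since comparing swabs only with each other hides losses they share.
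4. Hold and centrifuge all tubes identically, so that only the absorbent differs.
5. Measure every protein against its calibration curve, with matched aliquots in one run. Raw signals need not be proportional to concentration.
6. Calculate percentage recovery as 100 × swab concentration / control concentration, separately for every donor and protein.
7. Choose the material with high, consistent recovery for each protein. Inspect weak samples especially, because even a proportional loss can make them undetectable. A nonsignificant difference does not prove full recovery.
8. Adopt one swab only if it passes for all targets. Otherwise, collect separate swabs and never pool them, since pooling reintroduces the loss.
9. Confirm that each swab is safe for children and yields enough liquid, which a bench test cannot establish.
10. Fix the mouth position and collection order, chill and spin promptly, and freeze filtrates labelled by analyte. This limits variation and degradation.
11. Repeat the check whenever the brand or target changes, because recovery may change too.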